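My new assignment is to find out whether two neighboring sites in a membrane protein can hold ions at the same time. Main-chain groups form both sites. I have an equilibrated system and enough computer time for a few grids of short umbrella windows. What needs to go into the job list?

Side-chain torsions belong on it. F357 in CLC-ec1 also binds through its main chain, yet simulated double occupancy is a minimum with χ1 fixed around −160° and isn't around −70°, or when free in brief windows. Steering only ions would conceal anything similar here.

I'll launch free-torsion windows from each rotamer, plus a new-velocity repeat. If changing rotamer shifts mean ion forces more than repeating does, I'll map each restrained rotamer separately and profile the torsion at every occupancy. Then I'll decide stability with the rotamers weighted by their free energies.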